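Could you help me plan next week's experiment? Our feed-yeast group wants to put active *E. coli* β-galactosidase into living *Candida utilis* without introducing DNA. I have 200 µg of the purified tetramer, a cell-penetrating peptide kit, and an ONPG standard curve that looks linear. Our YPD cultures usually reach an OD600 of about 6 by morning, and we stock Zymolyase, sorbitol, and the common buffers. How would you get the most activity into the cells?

Most people would reach for the Zymolyase, but making spheroplasts is unlikely to repay the work. With Xfect as the peptide, intact *C. utilis* takes up about as much of this enzyme and stays sturdier.

Concentrate on the buffer first and the culture second. Dilute your overnight culture, regrow it to early log, and harvest before OD600 reaches 1. Wash into 10 mM MES, pH 6.0, omitting salt, at 4 × 10⁷ cells/mL. You can reasonably hope for a two- to threefold gain over the ordinary PBS protocol.

Give 4–5 µg of enzyme half an hour with Xfect at room temperature, then an hour with the cells at 30°C. Rinse with PBS, strip adhering enzyme with 1% trypsin in PBS for five minutes at 37°C, rinse again, and lyse. Read OD420/(minutes × assay mL × OD600) against your curve, alongside an enzyme-only cell control.

These conditions rest on a single strain, so test yours in both buffers at early and mid-log phase. Check free enzyme in each buffer too, so that better catalysis isn't mistaken for better delivery.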